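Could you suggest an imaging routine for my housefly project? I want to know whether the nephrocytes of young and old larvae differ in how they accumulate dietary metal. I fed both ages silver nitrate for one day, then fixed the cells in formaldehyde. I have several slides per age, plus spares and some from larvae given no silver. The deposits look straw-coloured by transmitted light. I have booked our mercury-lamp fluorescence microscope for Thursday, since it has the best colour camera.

Ordinarily one would keep UV away and photograph directly, but straw-coloured deposits fade into a bright background, hiding age differences. In fixed Drosophila garland cells, roughly 10 seconds of mercury light through a DAPI cube browns them for good. Houseflies need their own check: expose a spare for 5, 10, 20 and 40 seconds in total, and see whether it darkens and when that stops. Silver-free cells should show no browning. If both checks pass, locate each cluster by transmitted light, apply that same timed exposure at both ages, and only then take your brightfield photographs.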